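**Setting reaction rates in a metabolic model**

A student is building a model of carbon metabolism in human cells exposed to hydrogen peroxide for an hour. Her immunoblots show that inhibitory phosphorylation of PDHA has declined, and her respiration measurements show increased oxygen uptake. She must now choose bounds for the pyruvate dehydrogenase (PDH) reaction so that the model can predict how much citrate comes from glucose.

The prediction depends chiefly on the direction in which she moves those bounds, and the likely direction is down. Peroxide reversibly oxidizes Cys488, Cys586 and Cys618 of the E2 subunit, DLAT, inhibiting the complex even as PDHA loses phosphate. Meanwhile, glutamine use can raise oxygen uptake. Raising the bounds would credit glucose with carbon that it probably does not supply.

Sound bounds are obtained as follows.

1. Establish enzyme activity. Isolate mitochondria with phosphatase inhibitors, avoiding reductants that could reverse the inhibition, and divide the PDH rate by protein content. Match cell density and timing, since cultures can remove most added peroxide within half an hour.

2. Examine flux in intact cells. Supply carbon-13 glucose for five to ten minutes and calculate labeled citrate divided by labeled pyruvate. The treated ratio over the control ratio guides the relative change in the model, although it is not an absolute rate.

3. Record respiration with and without a glutaminase inhibitor. A rise that becomes a fall points to glutamine as the fuel.

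4. Quantify DLAT oxidation. Apply N-ethylmaleimide at lysis, then DTT, then PEG-maleimide, removing each excess before continuing. Blot beside a sample lacking DTT, and divide the DTT-dependent shifted bands, of which there may be three, by the unshifted band in their lane.

5. Confirm the cause before encoding it. A deficit that survives dichloroacetate argues against phosphorylation. Trolox rescue favors oxidation, though Trolox may also lower phosphorylation. Peroxide resistance after replacing DLAT with the triple cysteine-to-serine mutant is the strongest evidence. Its baseline activity is higher, so each line needs its own untreated control.

Laboratories have not all obtained the same result, and the mutant evidence comes from HEK293T cells. The student should therefore verify both the direction and the size of the change in her line before fixing any bounds.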